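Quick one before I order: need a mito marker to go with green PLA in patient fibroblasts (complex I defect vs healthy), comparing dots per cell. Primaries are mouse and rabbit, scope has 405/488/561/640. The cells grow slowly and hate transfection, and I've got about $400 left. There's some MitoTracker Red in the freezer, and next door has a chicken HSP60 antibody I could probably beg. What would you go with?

I'd beg the chicken HSP60 and buy a far-red anti-chicken secondary. MitoTracker Red uptake depends on membrane potential, which a complex I defect can lower, so your patient cells could look as though they have fewer mitochondria and bias any mask or normalization. HSP60 staining doesn't rely on potential at the time of labeling, and chicken won't compete with your mouse and rabbit pair.

Order donkey anti-chicken IgY conjugated to Alexa Fluor 647 or equivalent, cross-adsorbed against mouse and rabbit. It should fit comfortably within $400, and the 640 channel keeps it well away from your green dots.

Fix in warm 4% PFA for 15 minutes and permeabilize with 0.2% Triton for 10 minutes. Add the HSP60 antibody with your PLA primaries, at your neighbors' dilution or about 1:500. After amplification, rinse in wash buffer A, apply the secondary at 1:500 for 45 minutes in the dark, then wash in A again, do the final buffer B washes and mount with DAPI.

Test HSP60 alone on one coverslip of each line first. In the PLA, include a control with HSP60 but each PLA primary omitted in turn, to check that the probes aren't picking up the chicken antibody. Run each line once with and without HSP60 too, to check that the counterstain doesn't cost you dots.

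Keep dots per cell as your main readout, but also report dots per mitochondrial area, since patient fibroblasts can differ in size and mitochondrial content. Use area rather than HSP60 intensity, which can rise with mitochondrial stress. Match passage and confluence, and take z-stacks with identical settings across three independent experiments.

If the chicken antibody falls through, a directly conjugated TOMM20 antibody is a good alternative. Apply it only after amplification, so the probes can't use it to make dots. The freezer MitoTracker is fine for an illustrative picture if it's fixable (about 100 nM for 30 minutes for CMXRos), but I wouldn't quantify against it. Keep it off the coverslips you count, since the CM-H2XRos form at 500 nM can lower PLA counts, though other forms and lower doses may not.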